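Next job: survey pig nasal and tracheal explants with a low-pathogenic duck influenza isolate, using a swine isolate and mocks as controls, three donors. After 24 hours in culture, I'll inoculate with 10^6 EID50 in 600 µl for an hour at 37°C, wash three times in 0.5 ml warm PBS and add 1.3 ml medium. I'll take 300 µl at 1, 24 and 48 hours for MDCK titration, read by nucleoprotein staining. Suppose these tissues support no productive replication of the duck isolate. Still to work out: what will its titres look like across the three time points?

I'll follow the 10^6 EID50 from the moment it goes in. Most leaves when I remove the inoculum. If roughly 50 µl remains at each exchange, three washes dilute the free virus about a thousandfold, leaving something like tens to hundreds of EID50 in the final medium. Liquid trapped beneath the tissue could raise that. The MDCK reading may be lower still, because a duck isolate often infects eggs more efficiently than these cells.

Some virus also stays on the tissue. Particles that enter cells uncoat and cease to be infectious, and any nucleoprotein made there stays behind when I sample the medium. Particles held on mucus or cell surfaces can be released by neuraminidase, so could they imitate growth? If 1% stuck and a tenth of that escaped intact, I would gain about 1,000 EID50, enough to lift a very low baseline. However, release should occur mostly in the early hours, from a finite pool, while infectivity decays at 37°C, perhaps by roughly half a log to a log or more daily. Each sampling also removes about a quarter of the medium. A sustained climb through 48 hours would need a large, protected reservoir that empties late, which seems unlikely.

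Finally, nucleoprotein staining in MDCK cells detects surviving input just as it would progeny, so a weak positive is compatible with no replication.

I therefore expect a low, flat or declining curve: roughly 10^1 to 10^3 infectious units per ml at one hour, similar or lower at 24 hours, and near or below detection by 48 hours. A small bump at 24 hours from released inoculum would not change that reading. The swine isolate should rise by several logs, while mocks stay negative.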